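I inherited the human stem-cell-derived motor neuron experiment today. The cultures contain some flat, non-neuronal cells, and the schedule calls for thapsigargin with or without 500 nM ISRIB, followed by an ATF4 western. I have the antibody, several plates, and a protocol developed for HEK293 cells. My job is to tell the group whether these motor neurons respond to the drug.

What would I conclude if the band stayed dark? Very little. Rat cortical neurons under 100 nM thapsigargin can keep almost all their ATF4 with this ISRIB dose while regaining some protein synthesis. HEK293 cells and the neurons' non-neuronal neighbors lose theirs. Support for that pattern is slim and reports conflict, so I must test my own cells, ideally across several stressor doses.

Above all, I need translation measured in individual neurons. I'll treat for five hours, give 50 µM homopropargylglycine for 30 minutes without methionine, and attach a fluorophore by click chemistry, including a cycloheximide control.

The flat cells could account for any fading on a blot, so I'll also co-stain MAP2 and ATF4 at 6 and 24 hours and score the populations separately. HEK293 wells will check my stock. A 2 µM GSK2606414 arm should suppress ATF4 by inhibiting PERK, but it cannot stand in for ISRIB.

For both outputs I'll compute (stressed − drug-treated stressed)/(stressed − vehicle). If translation partly reverses and ATF4 barely does, I'll report a selective response.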